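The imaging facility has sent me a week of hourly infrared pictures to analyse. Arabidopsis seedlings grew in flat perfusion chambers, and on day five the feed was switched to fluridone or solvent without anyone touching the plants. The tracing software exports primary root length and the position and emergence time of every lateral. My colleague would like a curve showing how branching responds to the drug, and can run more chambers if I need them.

A root that meets fluridone partway through life contains two regions that respond in opposite ways. Existing tissue makes more laterals, seemingly after a pulse of auxin, and tissue grown afterwards makes fewer. Switching the feed creates that boundary just as moving a seedling would. A single curve of totals might track the controls, and a curve for new growth would lose the stimulation. Nor could I write off raised density as mere stunting.

My main job, then, is to produce two curves. For each plant, I'll take root length in the last frame before the switch as a digital mark. Laterals closer to the shoot than this belong to the old region, whenever they emerge, and the rest belong to the new. I'll plot counts and lengths for each against the same region in solvent chambers, looking first at 72 to 96 hours. A surplus in the old region is real branching, although only staged primordia could tell me whether initiation or emergence changed. The expected timing comes from one set of agar conditions, so I must confirm it under perfusion.

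As a secondary summary, I'll divide emerged laterals by the length between the root–shoot junction and the youngest emerged lateral.

Explaining the curves will take more chambers. I'll request root-only auxin samples during the first day, because shoots should not show the rise and late samples would miss it. Auxin mutants could support this, though chiefly for elongation. Abscisic acid and strigolactones each need an add-back and inhibitor-treated mutants before we credit them with anything. For specificity, I want another phytoene desaturase inhibitor to give the same curves, or a resistant enzyme to prevent the response.

Finally, I'll ask for retinal at about 20 µM, checking branching in both regions and elongation within 48 hours, as that benefit wanes by day three. A rescue would still not prove that retinal is depleted or that it governs auxin breakdown.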